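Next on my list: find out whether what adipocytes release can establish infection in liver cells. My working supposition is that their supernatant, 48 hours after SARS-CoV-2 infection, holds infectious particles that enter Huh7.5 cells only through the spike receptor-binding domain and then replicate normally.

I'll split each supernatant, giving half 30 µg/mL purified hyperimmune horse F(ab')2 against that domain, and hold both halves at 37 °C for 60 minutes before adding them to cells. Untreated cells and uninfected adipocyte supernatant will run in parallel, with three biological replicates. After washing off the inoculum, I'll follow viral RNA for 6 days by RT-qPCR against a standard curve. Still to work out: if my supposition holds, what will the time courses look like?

The two halves share the same input RNA, adipocyte lipids and cytokines, and the same hour of thermal decay, so those effects should cancel. What differs is the horse F(ab')2, which could conceivably affect lipid droplets or replication independently of spike. To mimic neutralisation, however, it would have to suppress growth by orders of magnitude for days after being washed away. A purified fragment lacking Fc, at 30 µg/mL, is a small addition to the protein in ordinary culture medium and is very unlikely to do that.

The comparison with uninfected controls is less symmetrical. RT-qPCR detects RNA in neutralised and damaged particles, and washing leaves some behind. Both infected-supernatant arms can therefore start above background. This residue cannot increase, so change from the post-wash level distinguishes it from normal replication.

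Washing also removes free antibody, allowing any particle that escaped neutralisation to spread. However, an hour with hyperimmune polyclonal fragments in vast molar excess should leave little or no infectivity if entry depends entirely on that domain. A delayed rise in an occasional well would suggest breakthrough and would not by itself establish another entry route.

If the supposition holds, RNA in cells given supernatant without antibody should rise after a short lag, probably by several orders of magnitude over roughly two to four days, then plateau or fall as cells deteriorate. The antibody arm should stay flat or decline from its residual input level, possibly to the detection limit. Untreated cells and those given uninfected supernatant should remain negative throughout.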